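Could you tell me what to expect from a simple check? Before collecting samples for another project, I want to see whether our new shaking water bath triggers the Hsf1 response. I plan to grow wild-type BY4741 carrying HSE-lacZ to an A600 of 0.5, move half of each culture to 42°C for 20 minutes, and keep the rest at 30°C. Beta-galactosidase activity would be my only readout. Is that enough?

Go ahead with lacZ alone, and expect a clear rise over the unheated cultures. Reporter choice becomes a problem with stresses such as peroxide, where synthetic HSE-lacZ and tagged Hsp26 or Btn2 can disagree. Labs differ on that, so check both types if you ever change stresses. You are giving acute heat to exponential wild-type BY4741, for which any one of these reporters suffices. If the signal stays flat, check culture density and the assay. If it rises, start collecting your samples.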